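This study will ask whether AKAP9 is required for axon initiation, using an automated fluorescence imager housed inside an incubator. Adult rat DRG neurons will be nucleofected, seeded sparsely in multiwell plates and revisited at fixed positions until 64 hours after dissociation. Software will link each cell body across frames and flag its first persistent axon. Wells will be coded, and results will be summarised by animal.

The primary comparison will be BFP-marked AKAP9 CRISPR knockout against a non-targeting guide, both delivered with membrane GFP before plating. Knockout acts early enough, and depletion will be checked in wells fixed at 48 hours.

The Golgi-displacing fragment will be restricted to short assays at 24–36 hours. Its later harm to viability persists whatever the imager, and software would count dying cells as non-initiators.

The endpoint will be initiating neurons divided by viable, initially axonless neurons, all BFP-positive. Mortality will be tabulated separately and must resemble controls before we infer a block.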